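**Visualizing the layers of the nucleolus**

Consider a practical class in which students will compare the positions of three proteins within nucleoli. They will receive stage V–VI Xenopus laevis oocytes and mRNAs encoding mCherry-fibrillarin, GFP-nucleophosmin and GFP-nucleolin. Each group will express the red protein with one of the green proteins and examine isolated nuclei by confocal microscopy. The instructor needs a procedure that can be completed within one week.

The suitability of oocytes depends on which proteins carry the tags. Fusions of Dkc1 and Nop10 enter the nucleus of a full-grown oocyte without detectably gathering in its nucleoli, which is why Dkc1 is studied in embryos. This class uses fibrillarin, nucleophosmin and nucleolin. All three join oocyte nucleoli, so the standard oocyte procedure is appropriate, and the large nucleoli make their arrangement easy to see.

**Injection.** Select healthy, evenly pigmented oocytes. Prepare one mixture of fibrillarin and nucleophosmin mRNAs and another of fibrillarin and nucleolin mRNAs. Inject 10 nL of mRNA at 100 ng/μL, which delivers 1 ng to each cell. Keep the two groups in separate labeled dishes.

**Expression.** Incubate the oocytes for 24–72 hours while the fusions are translated, imported and incorporated into nucleoli. A Monday injection fits a Wednesday imaging session. Remove damaged cells daily.

**Isolation.** Transfer an oocyte to oocyte Ringer's solution (OR2). Make a small opening at the animal pole, ease out the nucleus, and clear away adhering yolk by gentle pipetting. Mount the nucleus in a chamber deep enough to avoid crushing it.

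**Background reduction.** If fluorescence in the nucleoplasm obscures the nucleoli, soak the nuclei in OR2 for 20 minutes. Soluble protein is released, improving the contrast. Nuclei that already give clear images can be used directly.

**Imaging.** Focus through the center of a nucleolus and acquire the red and green channels sequentially, keeping both below saturation. Repeat for several nucleoli from several oocytes.

**Interpretation.** Fibrillarin marks the dense fibrillar component, and nucleophosmin marks the granular component around it. Students should draw a line across each nucleolus and plot both intensities along it. Because fibrillarin is present in every sample, it provides a shared landmark. Use these profiles to describe the positions of nucleophosmin and nucleolin relative to the fibrillarin-rich regions.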